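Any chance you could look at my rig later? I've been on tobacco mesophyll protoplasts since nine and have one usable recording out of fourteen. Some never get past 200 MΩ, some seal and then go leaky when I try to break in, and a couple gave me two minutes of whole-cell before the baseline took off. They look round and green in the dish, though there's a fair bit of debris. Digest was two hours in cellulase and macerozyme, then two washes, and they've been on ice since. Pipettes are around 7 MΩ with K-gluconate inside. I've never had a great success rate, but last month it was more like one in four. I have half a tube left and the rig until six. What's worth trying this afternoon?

I can't look at the rig myself, but my best bet is the prep: debris or leftover wall would explain the stalled seals, and fragile cells the later losses. I'd try these in order:

- Clean up half of what's left. Layer it over about 20% sucrose, spin at 100 g for five minutes with the brake off, and wash the interface band in bath solution. Let a few cells settle in a clean chamber for ten minutes at room temperature, then perfuse.
- Meanwhile, check osmolarity, especially if any solution is new since last month. Match the bath to the wash, with freshly filtered internal about 20 mOsm higher. Swelling or shrinking after break-in points to a mismatch.
- Seal in 5 to 10 mM Ca²⁺, choosing smooth cells with evenly spread chloroplasts. Use gentle suction at around -40 mV, and try 4 to 5 MΩ pipettes for an easier break-in.
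- Watch a parked tip for five minutes. If it drifts, tighten the holder and secure the tubing.

If four or five cleaned cells still stall, suspect residual wall, which calcofluor will show. If there's time, start a fresh digest now as a backup, with new enzyme solution, 0.1% BSA and an extra 30 minutes. Getting back to one in four would be respectable for these cells.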